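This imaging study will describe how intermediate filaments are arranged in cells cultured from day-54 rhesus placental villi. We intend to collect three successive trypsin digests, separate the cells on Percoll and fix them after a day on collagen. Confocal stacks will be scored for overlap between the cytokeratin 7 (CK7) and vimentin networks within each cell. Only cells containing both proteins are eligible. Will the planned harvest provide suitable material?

Choice of material. A three-round harvest is a poor choice when the aim is a uniform culture of CK7-positive, vimentin-negative trophoblasts. In rhesus villi of this age, those make up only about 40% of attached cells from rounds 1–3, whereas continuing through rounds 4–8 gives a pool above 90%.

Our eligible cells, however, carry both markers. They account for around half of an early culture and just a few percent of a late one, so the short harvest already collects the fraction we need.

Preparation. Digestion at 37 °C will consist of 10 stationary minutes in 0.1% trypsin, 10 stationary minutes in 0.2%, and 30 agitated minutes in 0.2%. The combined supernatants will be quenched with serum, filtered and separated on 30%/65% Percoll before plating.

Scoring and reporting. We will stain both filaments and nuclei, measure overlap in each double-positive cell, and summarize by placenta. Cells will be described by their markers, since their identity is unsettled and they may be trophoblasts. Collection will end after round 3, as planned.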